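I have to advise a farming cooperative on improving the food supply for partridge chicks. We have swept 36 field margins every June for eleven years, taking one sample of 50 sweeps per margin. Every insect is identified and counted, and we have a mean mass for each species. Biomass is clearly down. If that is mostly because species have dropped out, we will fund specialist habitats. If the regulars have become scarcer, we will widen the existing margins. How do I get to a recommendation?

First, randomly divide each sample's insects into two halves. Even an unchanged margin appears to lose species between samples, and the halves show how much, so that chance misses do not decide your spending.

For N insects, draw half A's size from a Poisson distribution with mean N/2, leaving neither half empty. Partition A against B and the reverse into biomass lost (species only in the first), gained (only in the second) and changed among shared species. These are your values at zero years apart.

Then partition between years, A with A and B with B. Regress each component on years apart, including zero, with random effects for margin and both years. Take medians and 95% intervals across 1,000 random subsets that use no margin-year twice.

Base your advice on which component falls furthest below its zero-year value. A baseline from shuffling two years together would already contain the decline, and subtracting it could erase the case for wider margins.

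Before funding specialist habitats, search for the missing species, since they may just be too scarce to catch.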